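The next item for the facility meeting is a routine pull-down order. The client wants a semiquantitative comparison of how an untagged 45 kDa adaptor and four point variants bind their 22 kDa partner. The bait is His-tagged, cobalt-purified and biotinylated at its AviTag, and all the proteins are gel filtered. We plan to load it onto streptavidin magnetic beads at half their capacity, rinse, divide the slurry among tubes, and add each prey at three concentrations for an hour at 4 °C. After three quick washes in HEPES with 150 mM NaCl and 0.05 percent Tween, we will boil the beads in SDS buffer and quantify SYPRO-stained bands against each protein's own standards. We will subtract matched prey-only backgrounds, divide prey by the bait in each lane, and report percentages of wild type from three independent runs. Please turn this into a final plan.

Our result is a ratio of two bands, so we need each to reflect what was on the beads. Free biotin could take up sites meant for the bait, but gel filtration should have removed it, and loading at half capacity leaves room to spare. Dividing one rinsed slurry gives every prey the same bait density, and any beads lost later take bait and prey with them in proportion.

Prey could end up on bare streptavidin or the tube wall, particularly if a mutation makes it sticky. However, we start with gel-filtered protein, wash with Tween and subtract a matched background for each variant, so this is unlikely to pass for binding. Some specifically bound prey will leave in the washes, and a variant that dissociates quickly may look weaker than it would at equilibrium. That is acceptable for a semiquantitative comparison, and the three concentrations should show whether saturation is hiding a difference.

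Boiling releases streptavidin as well as our proteins. Its subunits run at roughly 13 to 15 kDa, below both bands, and any surviving oligomers near them should also be apparent in the prey-only lanes. A little bait may stay on the beads, but we can reasonably expect the same fraction in identically heated tubes, so it cancels against wild type. Separate standards take care of differences in staining.

We can go ahead as proposed. We will load and divide the beads, bind each prey at three concentrations for an hour at 4 °C, wash three times, boil and quantify. For each concentration, the client will receive background-subtracted prey per bait as a percentage of wild-type retention, with the spread across the three runs.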